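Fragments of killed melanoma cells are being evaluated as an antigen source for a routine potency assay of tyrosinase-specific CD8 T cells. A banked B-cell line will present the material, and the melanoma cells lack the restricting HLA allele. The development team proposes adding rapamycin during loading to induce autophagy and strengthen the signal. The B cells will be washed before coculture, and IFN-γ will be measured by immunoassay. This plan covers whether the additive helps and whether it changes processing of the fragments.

The cells exposed to rapamycin are the same living cells that must then stimulate the T cells. Such B-cell lines can elicit less IFN-γ despite washing, even with peptide that requires no processing, and normal early viability, uptake and MHC-I do not exclude this. We will therefore plan for a weaker signal. The evidence is narrow and may not apply to tumour fragments, so a pilot will check direction and size.

1. The essential control will be minimal tyrosinase peptide, run beside fragments with vehicle and at every drug dose. Both antigens will be titrated to comparable, subsaturating responses, since surplus peptide can obscure suppression.

2. Each experiment will yield R = IFN-γ with rapamycin / IFN-γ with vehicle for each antigen. The fragment ratio will determine whether the additive helps the assay.

3. We will test D = ln(R for fragments) − ln(R for peptide) directly against zero, assuming general suppression scales both arms equally. Two reduced ratios with D near zero will suggest general suppression.

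4. We will run about 8(s/d)² + 2 independent experiments for 80% power at two-sided α = 0.05. Here d is the log effect sought and s is its pilot standard deviation across experiments, using ln(R) for the net change and D for processing. If s equals d, about ten are needed.

5. To assess carryover, supernatant from washed, treated B cells will be added to T cells stimulated by untreated, peptide-loaded cells, with vehicle supernatant for comparison.

6. Labelled-fragment uptake and surface MHC-I will be measured under every treatment. We will ascribe to processing only a fragment-specific change that uptake does not explain.

7. A second perturbation will carry the same controls, because starvation can increase uptake, while chloroquine and 3-methyladenine can reduce peptide responses. A null result after partial ATG5 knockdown will be considered inconclusive.

A net decrease alone will neither establish nor rule out a role for autophagy.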